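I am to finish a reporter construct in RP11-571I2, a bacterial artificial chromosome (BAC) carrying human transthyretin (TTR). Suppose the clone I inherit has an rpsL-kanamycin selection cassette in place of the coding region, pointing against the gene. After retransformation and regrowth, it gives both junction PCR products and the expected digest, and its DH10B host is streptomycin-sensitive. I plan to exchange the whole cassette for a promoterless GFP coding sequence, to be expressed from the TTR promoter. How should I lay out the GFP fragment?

My first thought is to point GFP the way TTR runs. I do remember a difficulty with that habit at this very locus. In RP11-571I2, an rpsL-kanamycin design that follows TTR fails to give stable E. coli clones, while one pointing against it succeeds. The reason is unknown.

But that concerns obtaining the temporary intermediate, and mine would already have passed its checks. My job removes the cassette entirely. GFP has no promoter of its own, so it has to follow the gene for the TTR promoter to express it. The direction of the departing cassette has no bearing on that.

My steps are therefore the ordinary ones.

1. I will take the 50 sense-strand bases before the TTR start codon and the 50 after its stop codon as homology arms, the stretches that guide recombination.

2. My forward primer, written 5′ to 3′, will be the upstream arm followed by the first 24 bases of GFP, beginning at its start codon. My reverse primer will be the reverse complement of the downstream arm followed by the reverse complement of GFP's last 24 bases, including its stop codon.

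3. I will amplify and purify the fragment, restore the recombination functions in the cells holding the intermediate, induce them and electroporate.

4. I will select with streptomycin and chloramphenicol. The cassette's rpsL gene makes this otherwise resistant host sensitive to streptomycin, so cells that lose it can grow. Chloramphenicol maintains the BAC.

5. I will identify GFP-containing colonies by junction PCR and retransform their BACs. After regrowth, I will run a restriction digest on a pulsed-field gel and sequence the insert and both junctions, as for any finished BAC.

I will order one primer pair, with GFP running in the same direction as TTR.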